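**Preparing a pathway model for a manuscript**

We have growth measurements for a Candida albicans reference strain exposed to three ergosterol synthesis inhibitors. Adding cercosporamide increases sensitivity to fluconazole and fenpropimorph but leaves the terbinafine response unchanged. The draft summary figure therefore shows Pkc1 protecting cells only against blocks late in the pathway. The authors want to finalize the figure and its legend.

1. Hold back the distinction between early and late blocks. It rests entirely on cercosporamide with terbinafine, a pairing that can give false negatives. Genetically impairing Pkc1 does sensitize cells to terbinafine.
2. Judge compatibility separately for each drug. The two positive results show that the inhibitor is active, but a shared pathway does not validate the third combination.
3. Obtain the terbinafine result again using staurosporine, which can expose the missing effect. First titrate it alone over roughly 5 to 1,000 ng/mL, selecting the highest dose that costs only about a tenth of growth.
4. Measure OD600 across terbinafine dilutions, with and without that dose, after 48 hours at 30°C. Scale blank-corrected values to each condition's antifungal-free wells so that the curves are comparable.
5. If you have a hypersensitive mutant, see whether either inhibitor protects it from terbinafine. Cercosporamide reportedly does, although evidence is limited and the mechanism unproven. Protection makes that inhibitor's negative result uninformative.
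6. Connect terbinafine to Pkc1 in the figure if staurosporine lowers the concentration needed for 80% inhibition. Label the link provisional until confirmed genetically in your strain, because staurosporine has other kinase targets.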